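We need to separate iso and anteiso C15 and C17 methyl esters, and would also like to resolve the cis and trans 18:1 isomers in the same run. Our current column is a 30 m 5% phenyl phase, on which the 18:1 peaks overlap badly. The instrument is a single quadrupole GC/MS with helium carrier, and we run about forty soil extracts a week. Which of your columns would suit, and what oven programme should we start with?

Choose a high-cyanopropyl column, 60 m by 0.25 mm with a 0.20 to 0.25 µm film. I can't speak for a particular supplier's range, but VF-23ms and BPX70 are suitable examples. This type of phase separates iso from anteiso C15 and C17, with iso eluting first, and brings trans 18:1 out ahead of the corresponding cis isomer. Ask for a low-bleed grade for MS.

Start with helium at a constant 1.2 mL/min and inject 1 µL splitless at 250 °C, or split 10:1 for rich extracts. Hold the oven at 60 °C for one minute, ramp at 20 °C/min to 140 °C, at 2 °C/min to 200 °C, then at 10 °C/min to 240 °C, and hold for five minutes. That takes 44 minutes, so forty extracts with blanks and standards need about two days. Set the transfer line to 240 °C and the source to 230 °C, and scan m/z 50 to 400, checking the column's temperature limit first.

Run a bacterial methyl ester mix and a cis/trans 18:1 standard containing both the 9 and 11 isomers before any samples. Their spectra are nearly identical, so identification depends on retention time. Unsaturated esters will now elute after their saturated counterparts, so rebuild your peak table and check that the cyclopropyl esters and any 19:0 internal standard are clear of the C18 peaks.

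If the 18:1 peaks still overlap, inject less first, then slow the ramp to 1 °C/min through that region. A 100 m HP-88 or SP-2560 is better if you need many positional isomers, at the cost of longer runs. A wax column handles the branched pairs well but is weaker for cis/trans separation.

For soil extracts, fit a deactivated guard column, change the liner about weekly, and use oxygen and moisture traps, since these phases are easily damaged. Keep your old column for confirming doubtful peaks.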